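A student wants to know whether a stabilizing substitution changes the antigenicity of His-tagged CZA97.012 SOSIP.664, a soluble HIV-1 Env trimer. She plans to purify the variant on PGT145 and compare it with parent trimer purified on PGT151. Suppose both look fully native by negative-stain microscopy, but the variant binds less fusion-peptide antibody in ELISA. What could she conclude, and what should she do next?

**1. Most people would first credit the substitution. Why does that fall short?**

The column changed too, and it can shift binding far from its own epitope without altering the micrographs. With this trimer, purification on the apex antibody PGT145 gives lower fusion-peptide antibody binding than purification on PGT151 or 2G12. The columns recover populations with different glycans, which may explain the shift, although a column might instead select or induce a long-lived conformation. Her design cannot separate substitution from column.

**2. How can she measure the column's contribution?**

She should split a small parent harvest between the columns, elute both with 3 M MgCl2 and run identical size exclusion. Next comes a replicated tag-capture ELISA at equal loading, titrating PGT145, PGT151 and every antibody she needs. Evidence that PGT145 material also binds less VRC01 and PGT121, and more 3BC315, is thinner, so she should include those if they matter to her.

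She should confirm differences with a second harvest and surface plasmon resonance, capturing about 250 response units by the His tag and injecting IgG against each epitope cluster at 500 nM, with 300 s association and 600 s dissociation. This costs material and reveals the bias without removing it. To compare glycans, she can run site-specific LC-MS on about 50 μg, since individual sites can oppose the global profile. A glycosidase-based method can classify some sites that intact-glycopeptide analysis misses.

**3. Which column should she then use?**

A matching panel would leave only yield and cost to consider. If binding differs and she wants broad coverage, the first thing to try is 2G12 followed by size exclusion, or mixed preparations, although 2G12 enriches its own epitope too. For her fusion-peptide question, she should purify both parent and variant on the column that best preserves that epitope, and repeat the comparison before crediting the substitution.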